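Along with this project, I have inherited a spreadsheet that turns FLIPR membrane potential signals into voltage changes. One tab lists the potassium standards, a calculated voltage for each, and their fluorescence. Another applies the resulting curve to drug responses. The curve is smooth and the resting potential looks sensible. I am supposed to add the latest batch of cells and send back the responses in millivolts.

Neither smoothness nor a believable resting value tells me that the slope is right. I need the apparent dye charge that the sheet implies. At 22°C, |z| is 25.4 mV times the slope of ln(F/F0) against voltage, with F/F0 being background-corrected signal relative to baseline. It ought to be roughly 0.7.

If I find 1 or more, I suspect Goldman-Hodgkin-Katz voltages with assumed permeabilities, and understated responses. Old results lacking raw data can be multiplied by |z|/0.7.

For the new batch I will start afresh, regressing ln(F/F0) on ln(K/reference K) for standards over 10 mM, intercept included. That Nernst slope is my new |z|, and ΔV = (25.4 mV/|z|) × ln(F/F0).

The refit needs scrutiny too. It can get within some 10% of voltage clamp when potassium sets the potential, but no cell line, HEK included, earns that assumption automatically. A slope far under 0.6 may mean the standards depolarised the cells too little, overstating responses by double or worse. Then nothing goes out until simultaneous patching and fluorescence confirm it. Support for these reference values is modest, and that recording would test them here.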